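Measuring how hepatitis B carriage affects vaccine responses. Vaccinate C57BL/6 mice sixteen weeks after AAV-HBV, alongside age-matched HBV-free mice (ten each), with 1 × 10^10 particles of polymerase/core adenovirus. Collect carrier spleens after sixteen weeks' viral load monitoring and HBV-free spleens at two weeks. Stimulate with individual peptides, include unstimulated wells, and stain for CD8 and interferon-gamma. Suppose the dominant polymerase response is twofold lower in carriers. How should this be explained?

Tolerance is tempting, since months of hepatic HBV antigen can impair T cell priming and function. But when I line up the schedules, I see carriers sampled sixteen weeks after vaccination and HBV-free mice at two, an eightfold difference in elapsed time.

Is that enough to give a twofold gap? Adenovirus-induced CD8 responses generally peak at around two to three weeks. Persistent low-level antigen makes them contract less than responses to acute infection, where 90% or more may disappear, but my rough expectation is still a two- to fivefold decline by four months, depending on the epitope. Halving over fourteen weeks requires a net loss of only about 5% per week. A response occupying 6% of CD8 cells at week two could easily be 3% at week sixteen without any HBV. Subtracting unstimulated wells does nothing to correct that.

I also wonder about location. Carrier livers may retain specific cells, and a few hundred thousand retained there would be comparable to the splenic response, roughly 3% of ten million CD8 cells. That could lower the spleen reading without reducing the total, though timing alone is already sufficient.

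I therefore can't attribute the twofold difference to carriage. Ordinary contraction could explain all of it, and any true suppression is inseparable from that in this design. I would collect both groups at week sixteen, ideally adding matched week-two cohorts, and examine liver as well as spleen. If carriers remain lower at matched times, tetramer counts alongside interferon-gamma would distinguish fewer cells from poorly functioning ones.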